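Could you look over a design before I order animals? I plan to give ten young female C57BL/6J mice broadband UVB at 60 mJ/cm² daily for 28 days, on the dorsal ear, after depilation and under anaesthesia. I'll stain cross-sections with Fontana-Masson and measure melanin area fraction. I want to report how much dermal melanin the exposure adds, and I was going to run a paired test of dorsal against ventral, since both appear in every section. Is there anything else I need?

You need a second group of mice. With this regimen, dermal melanin increases on the dorsal face and sinks below unirradiated levels on the ventral face. Your paired test would add that loss to the gain and credit the whole gap to new pigment. It describes asymmetry perfectly well, but it overstates the quantity you want.

Here is how I would run it.

1. Order additional females of the same strain and age, and assign animals to UVB or no UVB. Depilate and anaesthetise both groups on the same schedule.
2. Collect the ears at the same time, keep track of their orientation, and stain the groups together.
3. Record four area fractions per mouse: dorsal dermis, ventral dermis, dorsal epidermis and ventral epidermis.
4. Subtract the control mean for dorsal dermis from the irradiated mean for dorsal dermis. This is your estimate of the increase on the exposed face.
5. Make the same comparison for ventral dermis. A lower value in irradiated mice shows that the paired design would have inflated your answer. Repeat both comparisons for the epidermis.
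6. Add the two faces for each mouse, keeping the layers apart, and compare those totals between groups.

Don't be reassured if the faces match in your untreated animals. They normally do, and the ventral value shifts once treatment is given. A steady ventral epidermis is no reassurance either, because that layer shows no detectable change even while the dermis beneath it falls.

Expect a clear rise in the epidermal total, whereas the dermal total may be indistinguishable from controls. Noise could hide a real gain there, so word that outcome as no detectable difference. Lead your report with the result of step 4, and claim a net dermal gain only if step 6 supports it.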